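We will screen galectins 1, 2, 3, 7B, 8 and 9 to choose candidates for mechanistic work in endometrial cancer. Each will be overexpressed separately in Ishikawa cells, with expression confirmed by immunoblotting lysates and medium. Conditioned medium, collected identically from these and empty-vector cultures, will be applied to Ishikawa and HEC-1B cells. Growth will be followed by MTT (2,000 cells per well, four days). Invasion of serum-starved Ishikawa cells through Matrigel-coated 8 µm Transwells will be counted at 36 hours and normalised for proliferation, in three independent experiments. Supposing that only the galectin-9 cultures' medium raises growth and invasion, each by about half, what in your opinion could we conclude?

Let's put numbers on the growth effect first. Starting from 2,000 cells and doubling roughly every 30 hours, we reach about 18,000 in four days, around or below confluence. Crowding or spent medium would tend to compress a difference. A 1.5-fold gain over 96 hours implies only about 1.16-fold over 36 hours, so proliferation cannot explain the invasion increase, and we normalise for it anyway.

Now, what in the medium is acting? Galectins are exported without a signal peptide, often inefficiently. A rough guess of 10 to 100 ng/mL gives 0.3 to 3 nM galectin-9, which is modest for a lectin, while an induced cytokine could act at lower concentrations. So an indirect mediator is credible. However, empty vector and five inactive galectin media argue against a generic effect of transfection or overexpression. A mediator induced specifically by galectin-9 would still make it the right candidate.

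We can conclude that galectin-9 overexpression makes Ishikawa medium promote growth, as read by MTT, and invasion, so galectin-9 should go forward. The others were inactive at the levels secreted here. Whether galectin-9 itself acts on the recipient cells is the first mechanistic question, which we can address by immunodepletion with recombinant add-back, and by lactose competition against a sucrose control.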